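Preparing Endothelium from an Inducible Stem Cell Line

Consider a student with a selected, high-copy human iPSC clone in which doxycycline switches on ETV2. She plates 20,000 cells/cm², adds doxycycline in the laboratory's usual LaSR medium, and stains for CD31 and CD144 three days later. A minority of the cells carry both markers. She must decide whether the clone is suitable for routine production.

Rejecting the clone would blame the transgene for what may be the medium's doing. Expect roughly one-third purity in LaSR, four-fifths in mTeSR and above nine-tenths in plain DMEM/F12, where adding insulin reduces it. She should seed 100,000–300,000 cells/cm², reach near confluence overnight, and give unsupplemented DMEM/F12 with 1 µg/mL doxycycline for three days. Cell loss is normal and is made up afterward in endothelial growth medium. Because laboratories' findings conflict, she should confirm the advantage by flow against equally dense LaSR wells.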